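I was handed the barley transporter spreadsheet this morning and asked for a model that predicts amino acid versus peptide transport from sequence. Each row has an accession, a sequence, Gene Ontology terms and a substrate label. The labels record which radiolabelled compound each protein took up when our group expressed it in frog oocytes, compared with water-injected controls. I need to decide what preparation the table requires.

Most people would start by taking the labels as given and fitting a simple baseline. Is there any reason for me to do otherwise?

I would hesitate if the classes had been assembled by descending the ontology. A mistaken is_a link can turn sound annotations into false labels, as with glutamate-gated ion channels sitting under amino acid transporters in the 2025-03-16 release. That calls for reading the contributing terms and dropping branches that do not fit.

My substrate column, however, comes from uptake measurements. The ontology terms played no part in assigning it, so their parentage cannot affect it. The baseline is the right start.

I will remove duplicate entries, check for proteins that took up both substrates, and keep close paralogues in the same fold. Then I will compute sequence embeddings and fit regularized logistic regression, with scaling learned inside each training fold. I will report balanced accuracy and how much it varies between folds, using the measured labels unchanged.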